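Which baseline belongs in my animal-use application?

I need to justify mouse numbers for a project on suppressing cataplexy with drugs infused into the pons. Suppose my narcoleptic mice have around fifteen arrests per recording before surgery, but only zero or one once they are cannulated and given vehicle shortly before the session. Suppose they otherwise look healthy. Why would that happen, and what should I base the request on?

Pontine cannulation followed by vehicle infusion can wipe out most arrests in narcoleptic mice, but the reason has not been established. Stress from the implant or infusion is one possibility, and disturbance of nearby circuits that initiate atonia is another. Your counts would not distinguish them.

The application has to rest on the vehicle rate. Using fifteen would promise power you do not have, and would credit the drug with a fall that occurs without it.

Request a preliminary group of four to six reliably arresting mice. Record arrests and wheel running before surgery, after recovery with no infusion, and after vehicle, preferably twice each. For a loss that follows infusion only, try habituation, remote delivery or a longer wait. For one that follows implantation, try more recovery time, smaller hardware or a different trajectory. These fixes are unproven, so repeat the vehicle recordings afterward.

Make the main cohort conditional on that result. If you still get zero or one, write the suppression study around another route, such as intraperitoneal injection, where arrests stay frequent after saline.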